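A crawling nematode bends in two ways, with regular waves and with turns. As one strengthens, the other tends to fade, so total bending can scarcely move during a real change of gait. In general, adding up components that behave differently can conceal what any one of them does.

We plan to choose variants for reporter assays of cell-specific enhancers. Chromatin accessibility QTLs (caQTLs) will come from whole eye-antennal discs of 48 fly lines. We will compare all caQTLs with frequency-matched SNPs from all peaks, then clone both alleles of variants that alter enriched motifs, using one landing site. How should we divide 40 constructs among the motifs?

The allocation rests on one figure for a mixture, and such figures understate anything confined to one ingredient.

| Worm | Disc |
|---|---|
| Total bending | Enrichment across all peaks |
| Stronger waves | Motif disruption in one cell type's regions |
| Weaker turns | Unrelated variants elsewhere |

The last match is loose, because turns subtract whereas unrelated variants mainly dilute. Even so, cell-specific motifs drop out, and the constructs would go to broadly active factors.

Gaits can be separated using the recordings themselves, but bulk peaks need outside information. Obtain cell-type region sets from an independent single-cell ATAC atlas of the same tissue and stage. Test disruption within each, confining both caQTLs and non-associated controls to the set, and correct across motifs and sets. Group redundant hits, then share the constructs among those whose affected regions open preferentially in cells expressing a candidate factor.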